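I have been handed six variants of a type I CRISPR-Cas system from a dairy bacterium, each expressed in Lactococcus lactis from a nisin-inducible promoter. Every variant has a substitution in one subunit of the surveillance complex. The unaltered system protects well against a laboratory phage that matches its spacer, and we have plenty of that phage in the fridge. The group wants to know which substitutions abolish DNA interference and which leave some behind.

Most people would spot phage dilutions on each strain, since the parent gives such a clear effect. But a weakened system can allow normal plaquing while still rejecting plasmids. Presumably repeated infection cycles overwhelm a partial defence, whereas a colony depends on a plasmid establishing itself in one cell. I will therefore measure transformation efficiency.

I need three plasmids on a lactococcal backbone compatible with those already present. One is empty, one carries the protospacer with a functional PAM, and the third differs from the second only by a known escape mutation.

I will induce cas and guide expression before making the cells competent, so that complexes are waiting when DNA arrives. The parent and a no-spacer strain will go alongside the variants. For at least three independent batches, I will electroporate separate aliquots with each plasmid, starting at about 10 ng, and select for the incoming marker.

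From colonies per microgram, I will calculate I = log10(empty-vector efficiency / target efficiency) within each batch, which cancels competence differences. Subtracting the no-spacer value corrects for the quality of the plasmid preparations. The parent must show strong interference, and the escape plasmid must behave like the empty one in every strain. An I near 2 is the expectation for E. coli type I-E, so my parent may differ.

Any reproducible, target-specific drop beyond the no-spacer scatter counts as activity. I will call a variant dead, meaning undetectable here, only if its confidence interval includes zero and excludes about 0.5, a threefold effect. That margin is a working choice, and ambiguous variants get repeated.

The evidence that plasmids give the more sensitive test is narrow and may not carry over to this organism. I will check by putting a known weakened control, such as a suboptimal PAM, through both assays.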